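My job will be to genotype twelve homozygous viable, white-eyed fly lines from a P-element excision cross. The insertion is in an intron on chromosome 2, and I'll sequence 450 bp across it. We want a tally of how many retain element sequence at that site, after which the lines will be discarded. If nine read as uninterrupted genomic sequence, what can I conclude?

I'll be viewing a mended chromosome through a narrow window, which misleads whenever the claim extends to DNA outside it. After P excision, a spotless site can coexist with an indel of a few bases 1–2 kb away, probably left by repair. Calling a line a precise excision, or blaming its phenotype on another locus, would therefore mean sequencing the whole gene and several kilobases around the site against the parent.

But does my claim reach outside the window? The tally concerns only what remains at the insertion point, and no line goes on to serve as a control. A read running continuously from one flank into the other shows that no element lies between them. Any of the nine might have a distant indel without changing that.

I'll run the short amplicon as planned and, given those reads, report nine lines with no remnant at the site.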